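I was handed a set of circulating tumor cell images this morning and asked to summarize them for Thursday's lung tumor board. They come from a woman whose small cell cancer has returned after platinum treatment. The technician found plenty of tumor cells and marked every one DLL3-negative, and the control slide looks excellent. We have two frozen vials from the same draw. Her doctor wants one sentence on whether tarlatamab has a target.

What did we actually measure? I need the antibody's epitope before I write anything. If it shares the drug's extracellular site, my remaining worries are sensitivity and unsampled tumor. If it sits in the cytoplasmic tail, her cancer might splice that part differently and still bind the drug. The excellent control cannot reassure me, because those cells do not carry her transcripts. Reviewing more images would be equally uninformative.

Supposing it is a tail antibody, I will use one vial for a validated extracellular stain on unpermeabilized cells. The other goes for RNA, so I can amplify and sequence the tail-encoding stretch alongside a line that stains. An altered tail plus surface signal would make me believe we had missed the protein. No signal at either end and hardly any transcript would favor low expression.

I should not oversell this. The mechanism has little evidence behind it, the checks are clinically unvalidated, and low scores generally bode poorly. Until I have answers, my sentence would be: "Cytoplasmic epitope not detected, which leaves tarlatamab binding undetermined and does not by itself exclude treatment."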